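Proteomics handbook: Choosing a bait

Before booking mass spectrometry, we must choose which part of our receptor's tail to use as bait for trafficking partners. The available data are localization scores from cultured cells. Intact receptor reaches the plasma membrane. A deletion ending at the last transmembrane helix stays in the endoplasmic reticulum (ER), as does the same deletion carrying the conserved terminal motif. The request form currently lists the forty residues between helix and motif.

Most people would restore those forty residues, see rescue, and order them as bait. However, that segment may also return a basic residue that simply anchors the helix, sending you after partners for the wrong region.

1. Inspect the first deleted positions for lysine or arginine, because their loss can cause retention despite an active motif.
2. If one was removed, test the deletion alone, with that residue, with the motif, and with both. Export may depend on the combination, making this the deciding comparison.
3. Include a neutral replacement to check spacing, and keep a small tag on the opposite terminus so it cannot stabilize the cut.
4. Score surface over whole-cell signal after subtracting background. For glycoproteins, confirm endoglycosidase H resistance against a PNGase F control, since images can confuse ER with plasma membrane.
5. If only the combination rescues, keep the motif among your baits, because it was probably masked. If nothing rescues, test larger tail elements separately.

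The precedent is incomplete rescue of a single receptor, so wait for your own result before ordering.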